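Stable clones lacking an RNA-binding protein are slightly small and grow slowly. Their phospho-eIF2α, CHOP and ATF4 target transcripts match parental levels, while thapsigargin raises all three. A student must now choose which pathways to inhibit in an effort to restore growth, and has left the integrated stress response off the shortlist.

**Is that omission justified?**

No. Persistent, weak activation can leave those markers unchanged, and thapsigargin demonstrates sensitivity only to large responses.

**What should decide it?**

Measure an ATF4 upstream open reading frame reporter by flow cytometry, dividing each cell's signal by GFP from a separate, matching promoter. Look for median ratios above parental across clones and days, reversed by both ISRIB and gene re-expression.

**Would activation explain the slow growth?**

It might not. Give ISRIB for about a week and measure growth and size separately, since one may recover without the other.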